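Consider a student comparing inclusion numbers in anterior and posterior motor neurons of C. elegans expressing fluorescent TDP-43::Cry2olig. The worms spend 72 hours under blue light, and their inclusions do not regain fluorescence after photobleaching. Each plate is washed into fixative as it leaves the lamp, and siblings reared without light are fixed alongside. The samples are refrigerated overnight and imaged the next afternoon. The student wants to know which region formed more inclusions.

An overnight wait matters when the animals spend it alive and in darkness. In living worm neurons, these inclusions can remain immobile for six hours and still dissolve at around twelve, with fluorescence eventually becoming mainly nuclear. That timing is approximate and findings differ among laboratories, so anyone planning a delayed live assay should check the lifetime by imaging separate groups at several delays.

Here, however, the worms were fixed as illumination ended. Fixation stops the cellular processes that could remove inclusions, so the afternoon's images represent the moment of collection. The comparison needs no lifetime curve, and ordinary counting is appropriate.

The student should code the slides, keep acquisition settings constant, and count inclusions along the first 20 micrometers of each neurite. Counts are averaged by region within each worm, and the mean for the matching region in unilluminated siblings is subtracted. The anterior and posterior values are then compared as pairs, with the animal as the replicate. A consistent difference indicates which region held more inclusions after 72 hours of induction.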